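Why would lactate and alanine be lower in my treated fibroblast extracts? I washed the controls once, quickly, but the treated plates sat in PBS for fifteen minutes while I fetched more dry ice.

The fifteen minutes in PBS is the likeliest cause. Lactate and alanine leave cells quickly through transporters when the surrounding liquid contains none, and without glucose the cells also make less of both. Because only the treated plates waited, you can't separate this from a treatment effect, and normalization won't rescue the comparison.

Your existing data may offer clues. Losses of other small amino acids and glycolytic intermediates would fit the PBS explanation. If you saved the spent medium, measure lactate and alanine there, since it came off before the delay and can still show whether treatment changed secretion.

I'd repeat it this way:

- Have the dry ice and prechilled 80% methanol at the bench before any plates leave the incubator.
- Handle one plate at a time, alternating control and treated, with at least three replicates each.
- Rinse once for under ten seconds with ice-cold saline, aspirate fully, and add the methanol immediately.
- Normalize to pellet protein or counts from parallel wells.
- Include a few untreated plates left in PBS for fifteen minutes to see whether that alone reproduces the drop.

If the decrease persists with matched handling, it is probably real, and carbon-13 glucose tracing can show whether production has fallen. Should you get interrupted again, leave the cells in their medium in the incubator until you're ready.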